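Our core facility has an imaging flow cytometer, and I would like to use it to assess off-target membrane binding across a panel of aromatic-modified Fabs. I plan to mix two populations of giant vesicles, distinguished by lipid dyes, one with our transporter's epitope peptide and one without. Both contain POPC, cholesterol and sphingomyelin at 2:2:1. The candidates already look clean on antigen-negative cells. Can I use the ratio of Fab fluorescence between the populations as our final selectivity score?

A score from those vesicles could make you discard selective Fabs as off-target binders. Aromatic conjugates can adsorb to exposed, cholesterol-rich lipid in both populations, pushing your ratio toward 1. Cells carry a hydrated glycocalyx that probably blocks this route, and collecting more events will not correct for its absence.

Build DSPE-PEG2000 into both populations, provisionally at 3 mol%, while preserving the 2:2:1 proportions. Calibrate it by running peptide-free samples spanning 0 to 5 mol% against your most adhesive candidate at screening concentration. Gate on single, focused vesicles and divide ring intensity by local background. Adopt the lowest percentage at which that candidate is indistinguishable from unconjugated Fab.

Now electroform the target population with the same coat and one anchored peptide per 250 lipids. Add a control population with alanines at the key epitope positions, which should remain at baseline, and then score the panel.

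Experience with this coating is confined to one Fab, so run cells with and without the transporter alongside. Even where specificity agrees, affinities may not.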